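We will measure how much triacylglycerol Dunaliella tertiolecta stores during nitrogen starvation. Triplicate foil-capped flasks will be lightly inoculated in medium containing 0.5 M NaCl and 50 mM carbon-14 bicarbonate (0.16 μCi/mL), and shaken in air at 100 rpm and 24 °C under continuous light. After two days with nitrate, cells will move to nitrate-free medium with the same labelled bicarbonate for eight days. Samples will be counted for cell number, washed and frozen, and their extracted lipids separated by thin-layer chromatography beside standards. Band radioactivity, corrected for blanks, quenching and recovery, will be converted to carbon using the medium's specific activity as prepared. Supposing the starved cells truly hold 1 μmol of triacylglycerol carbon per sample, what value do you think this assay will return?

The conversion assumes that the carbon fixed has the specific activity you prepared, so exchange with air is the main concern. Outgassing alone removes labelled and unlabelled carbon almost equally, and dilution requires unlabelled CO₂ to enter. Air holds only about 17 µmol per litre, whereas 100 mL of your medium starts with 5,000 µmol. Halving the specific activity would take the CO₂ from roughly 200 litres of air. A foil cap and gentle shaking might allow an effective exchange of a few litres to ten litres daily, giving roughly 10–30% dilution by day eight. The medium is renewed at starvation and much of the carbon is fixed early, so the lipid would see less than half of that.

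Unlabelled inoculum carbon could also reach triacylglycerol through starch and membrane recycling, but light inoculation and growth in label should keep this minor. Discrimination against carbon-14 costs another few percent.

I would expect a value close to the truth but slightly low, roughly 0.85–0.9 µmol of triacylglycerol carbon. Small volumes or very loose caps would lower it further. For tighter absolute accuracy, measure both radioactivity and dissolved inorganic carbon in the medium during starvation.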